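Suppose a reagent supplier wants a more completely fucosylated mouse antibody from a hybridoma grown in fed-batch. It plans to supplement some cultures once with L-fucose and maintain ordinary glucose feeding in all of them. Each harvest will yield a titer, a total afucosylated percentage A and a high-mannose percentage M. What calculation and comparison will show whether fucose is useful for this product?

A includes both high-mannose and complex glycans lacking fucose. In CHO cells fucose lowers both, so isolate the complex part as C = A − M. The relative reduction is then D = 1 − C(treated)/C(control).

Each D arises from a particular feeding history. In fed-batch CHO, fucose added over full glucose can leave D near zero, while fucose replacing much of the glucose gives a clear reduction. It follows that one supplemented condition cannot safely rule the sugar out. This unexplained contrast comes from one CHO line and varies between laboratories, so it must be tested in the hybridoma itself.

To construct that test, fix the sugar per feed at the ordinary glucose amount G, in stated mass or molar units. Assigning a share x to fucose gives xG of fucose and leaves (1 − x)G of glucose. Run x = 0.666 and twofold reductions beside supplemented and untreated cultures, all replicated, while monitoring glucose, viability and osmolality.

Because D ignores yield, which high fucose lowers in CHO, compare titers too. Use the single supplement if it suffices, or otherwise the smallest x with useful D and acceptable titer. If neither shifts C, list fucose as inactive under these conditions.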